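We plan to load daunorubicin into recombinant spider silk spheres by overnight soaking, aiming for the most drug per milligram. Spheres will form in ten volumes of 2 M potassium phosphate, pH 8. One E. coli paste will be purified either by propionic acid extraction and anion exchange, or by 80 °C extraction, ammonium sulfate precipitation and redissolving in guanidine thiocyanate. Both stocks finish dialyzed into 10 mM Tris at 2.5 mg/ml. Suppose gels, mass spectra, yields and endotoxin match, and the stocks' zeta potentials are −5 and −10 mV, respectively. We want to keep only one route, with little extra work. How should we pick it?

With gels, masses, yields and endotoxin matching, we are tempted to keep whichever route is easier. Those results largely exclude truncation, covalent modification and gross contamination. They say little about folding, small aggregates or bound ions, however, and one stock has seen acid while the other has been heated, precipitated and unfolded in guanidine.

We could instead choose the −10 mV stock, since daunorubicin is mostly cationic near neutral pH and should favor more negative silk. But a five millivolt gap is weak evidence in a dilute protein solution, and it describes material that is about to change. In concentrated phosphate the chains will condense, form beta sheets, bury some groups and exchange their counterions. A difference caused by residual thiocyanate might wash away, whereas one caused by conformation or existing nuclei could be locked in as different sphere size, packing and accessible charge. Overnight, the drug has time to move inward, so interior structure may count for more than the surface. The stock readings therefore cannot rank capacity, and a shared final buffer does not guarantee equivalent spheres.

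The soak itself also gives daunorubicin time to degrade, particularly in light or alkaline solution, and to stick to tubes. If we judged loading only by loss of color from the supernatant, those losses would look like uptake. Washed spheres in neutral buffer should keep that manageable. The uncertainty that survives is whether purification history changes the particles, and since we already have both stocks, answering it costs about two days.

We will make three small sphere batches from each stock side by side, wash them, and soak them overnight with the same excess of drug. We will keep the tubes dark, and measure drug extracted from rinsed pellets per milligram of recovered spheres. We will keep the route that loads more, or the easier one if the gap lies within batch scatter. We cannot confidently predict the winner, but are fairly sure this comparison will catch any difference worth having.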